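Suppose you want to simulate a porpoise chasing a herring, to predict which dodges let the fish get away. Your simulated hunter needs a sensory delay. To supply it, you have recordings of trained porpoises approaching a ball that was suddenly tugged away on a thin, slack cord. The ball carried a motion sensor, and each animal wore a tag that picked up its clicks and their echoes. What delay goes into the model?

Count from the moment the echoes show an escape. Line up each click's echoes in an echogram, follow the ball as its range shrinks and then grows, and measure from the tip of that V to the change in clicking. Let the motion sensor tell you only how hard the tug was. Why? It also feels the cord tightening and the ball turning, which sonar barely registers, and these can come a tenth of a second earlier. Include them and your hunter is about twice as slow as it should be, so your simulated herring escape too easily.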